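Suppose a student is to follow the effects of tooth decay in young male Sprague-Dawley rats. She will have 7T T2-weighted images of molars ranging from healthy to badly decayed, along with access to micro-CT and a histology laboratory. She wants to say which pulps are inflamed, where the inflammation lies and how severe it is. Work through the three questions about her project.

Before anything else, she should set aside brightness confined to a pulp horn as nondiagnostic.

**Question 1. Why can't she classify a tooth from its bright horn?**

Healthy horns in these animals are nearly always bright despite having no CD43- or CD68-positive inflammatory cells. Calling them inflamed would mislabel almost every sound molar. Calling all such teeth healthy would also fail, because horns beneath moderate caries look much the same and do contain some of those cells.

**Question 2. How can she get useful information from the images?**

She first uses micro-CT alone to sort lesions into moderate (middle-third dentin), deep (inner-third dentin) and pulp-exposing. Carious and sound teeth must be matched in age and scanned with one protocol, such as a 3500 ms repetition time, a 36 ms echo time and 0.3 mm slices. She then compares how far the brightness reaches. Beneath a deep unexposed lesion, a coronal bright area much wider than the normal horn indicates inflammation. Dividing peak pulp signal by deep masseter signal is no substitute, as that ratio does not reliably separate unexposed lesions from sound teeth. Judging spread by eye is practical, though it lacks a validated threshold and its accuracy remains unsettled.

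**Question 3. What should she make of dark pulp, and how should she grade severity?**

Around an exposure, signal drops where inflammatory cells are dense, so darkening must not be taken for healing. Less free water may explain the drop, and air, debris or tissue loss may contribute. Inflammation also reaches past the dark patch, which means she cannot draw a healthy margin at its edge. A dark root canal, meanwhile, can be entirely uninflamed. She should use the matched images to locate inflammation in deep and exposed teeth, and stain sections for CD43 and CD68 to find early disease and assign grades.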